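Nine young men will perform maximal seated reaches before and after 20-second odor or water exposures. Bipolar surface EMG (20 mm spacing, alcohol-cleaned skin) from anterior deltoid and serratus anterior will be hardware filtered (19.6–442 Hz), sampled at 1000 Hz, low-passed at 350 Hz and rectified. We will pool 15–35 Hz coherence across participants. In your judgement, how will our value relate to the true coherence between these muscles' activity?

Your electrodes respond to any voltage difference across each pair, so it helps to separate contamination that is independent at the two sites, which lowers coherence, from contamination they share, which raises it.

Independent noise would dominate if the muscles were barely active. However, anterior deltoid holds the arm up and serratus anterior protracts the scapula, so both work substantially in a maximal reach. As a rough estimate, you should have 50 to several hundred microvolts of EMG against about 5 microvolts of noise. Noise then contributes around 1% of the power or less, whereas halving coherence would take about 30% in each channel. That is unlikely provided you analyse the active reach.

Shared signals could produce coherence even with no common drive. Direct crosstalk should be small, because the sites are far apart compared with your 20 mm spacing. The heartbeat can be visible over serratus, but it must be appreciable in both channels to create coherence, and it should be tiny against an active deltoid. Movement artefact lies mostly below your high-pass cutoff, and mains lies outside the band. Without real coupling, you should therefore see values near the estimator's floor, about one divided by the number of independent segments.

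The 19.6 Hz cutoff does overlap your band, but linear filtering scales the cross-spectrum and power spectra together, so it largely cancels in coherence. Rectification also recovers 15–35 Hz modulation from the higher-frequency action potentials, which your filters and sampling preserve. It is an imperfect measure of motor unit timing, but the lower part of your band is not lost.

I would expect your pooled value to be a reasonable estimate of the true 15–35 Hz coherence between these muscles' activity, with only slight attenuation from noise and the usual small positive floor. Coherence clearly above its confidence limit can be read as real coupling.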